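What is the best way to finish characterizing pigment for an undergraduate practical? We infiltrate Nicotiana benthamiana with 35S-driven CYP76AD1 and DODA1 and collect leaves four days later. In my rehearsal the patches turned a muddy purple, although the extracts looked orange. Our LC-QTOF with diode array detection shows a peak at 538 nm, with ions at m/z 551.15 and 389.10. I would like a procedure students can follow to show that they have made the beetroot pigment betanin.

Have the students compare retention times against both gomphrenin I and betanin, and expect gomphrenin I. Your constructs include no glucosyltransferase, so the leaf decides where the sugar goes. It probably uses position 6 of betanidin, while betanin is the 5-O-glucoside. Your absorbance, accurate mass and fragment fit either isomer, as well as isobetanin.

Before class, obtain the two standards. Globe amaranth flowers (Gomphrena globosa) are a source of gomphrenin I, and beetroot extract shows where betanin and isobetanin elute. Check that they resolve on a C18 column, beginning with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. The whole exercise depends on that separation.

Give each group uninfiltrated leaves, two-gene leaves, and leaves also expressing a betanidin or cyclo-DOPA 5-O-glucosyltransferase. The last should contain betanin and essentially no gomphrenin I. Spread sampling across several leaves and days, because the mixture varies.

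Students should grind frozen tissue and extract it on ice in 50% methanol, 1 mM ascorbic acid and 0.5% formic acid. Use 10 microliters per milligram, so 50 mg takes 500 microliters.

After the runs, have them plot m/z 551.1 and 389.1. Where these coincide, 389 is probably a fragment, and free betanidin may be too unstable to see. They should also plot 470 nm and m/z 340.1 for the yellow pigment vulgaxanthin I. An orange extract can still contain gomphrenin I.

They then assign the peak by retention time and add each standard to a separate portion of extract. A match makes the peak taller without splitting it.

Do this yourself before writing the answer key, since the evidence for gomphrenin I is slim and the responsible enzyme has not been identified. If the class must make betanin, use all three genes.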